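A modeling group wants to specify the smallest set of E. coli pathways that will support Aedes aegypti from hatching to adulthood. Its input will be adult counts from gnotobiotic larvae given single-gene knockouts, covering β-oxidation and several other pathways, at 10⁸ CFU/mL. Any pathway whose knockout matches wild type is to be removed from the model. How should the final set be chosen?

Start from what a count measures. Let P(s, d) be the proportion of larvae becoming adults with strain s at starting dose d. The cost of a deletion is then

D(d) = P(wild type, d) − P(knockout, d).

The removal rule assumes that D(high) = 0 implies D(low) = 0. For β-oxidation knockouts of MG1655 on fish food, that is false: they equal wild type at 10⁸ CFU/mL and fall short from a low inoculum. The model would thus lose a pathway that matters. For other pathways the assumption remains unverified.

D(low) must therefore be measured for every knockout, alongside D(high) and axenic controls. It is informative only where wild type reliably supports development, so begin at 10³ CFU/mL, check delivery by plating, and raise the dose if needed.

A positive D can reflect either too few bacteria or poor metabolic support. Separate these by counting CFU in water over time and in larvae, including fourth instars. Where counts are low, try an intermediate dose before assigning a metabolic role. Where they are normal, retain the pathway and confirm by complementation. Remove nothing on D(high) alone.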